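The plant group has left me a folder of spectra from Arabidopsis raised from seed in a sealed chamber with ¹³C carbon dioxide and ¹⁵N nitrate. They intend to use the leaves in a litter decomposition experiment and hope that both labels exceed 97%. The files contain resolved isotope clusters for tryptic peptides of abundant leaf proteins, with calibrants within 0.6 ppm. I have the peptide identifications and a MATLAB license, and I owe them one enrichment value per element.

These clusters form because a few positions in each molecule still hold a light atom. One leftover ¹²C lowers the mass by almost the same amount as one leftover ¹⁴N, with just 6.3 mDa between them. Different enrichment pairs can thus give nearly the same heights, and I will need exact positions to choose among them.

That makes the simulator my main concern. If I simply reset the abundances in isopropdist-style natural-abundance code, the calculation may be less accurate than the data. MATLAB's isotopicdist can stray by more than 5 ppm for highly enriched peptides, and 15 ppm for whole proteins. Support for those sizes is slim and the cause is unconfirmed, so I cannot count on subtracting an offset or enlarging the Fourier window.

I will use emass to obtain centroids directly, and check it twice. With both labels at 100%, it should fall well inside 1 ppm of my hand calculation, which adds 1.0033548 Da for every carbon and 0.9970349 Da for every nitrogen to the unlabeled monoisotopic mass. At 97%, its mean mass should equal the summed abundance-weighted atomic masses. Next I will compare it with the real peaks, questioning the calculation first if they are many ppm apart.

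For fitting, I will pick long, strong peptides, because short ones barely constrain nitrogen and faint ones can settle on false answers. I will step through both abundances, finishing at intervals of 0.1 percentage point. Each pattern gets a maximum of 100, peaks must match within 1 ppm, and a simulated peak without a partner is compared with zero. The best pair minimizes RMSE = √mean[(simulated − observed)²]. Allowing 2–5 ppm would leave a valley of plausible wrong answers.

I want to see a compact minimum under about 10 that does not touch the grid boundary. If the clusters are too broad for any simulation or have surplus low-mass signal, the leaves may be unevenly labeled, and I will give the group a range.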